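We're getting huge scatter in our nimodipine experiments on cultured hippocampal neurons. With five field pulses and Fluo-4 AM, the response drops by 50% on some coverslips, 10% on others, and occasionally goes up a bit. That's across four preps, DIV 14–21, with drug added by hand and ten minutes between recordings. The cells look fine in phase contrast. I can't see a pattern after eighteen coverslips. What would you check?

I'd check first whether your pulses are setting off network activity. At DIV 14 to 21, five pulses can recruit recurrent firing and NMDA receptors to very different degrees on each coverslip. If you aren't already blocking transmission, add 10 µM NBQX and 50 µM D-APV throughout. Long tails, late peaks or spontaneous events in your existing traces would point this way. Then, using 1 ms pulses, raise the stimulus until the response plateaus and work a little above that, with electrode position and bath depth fixed.

Hand addition is my next suspect, because it changes the fluid level, and hence the field, and mixes unevenly. Nimodipine also sticks to plastic and is light sensitive. Dilute it fresh to 3 to 5 µM in glass, keep it covered, and exchange several bath volumes at constant depth and temperature. Match the DMSO at 0.1% or less throughout.

Third, a single before and after comparison can't separate block from drift, and Fluo-4 can leak or bleach noticeably in ten minutes. Take a trial every minute, require five baseline responses within about 10%, and follow the drug for ten minutes. Plot background-subtracted resting fluorescence alongside ΔF/F, since a changing denominator can produce apparent increases. Also check that twenty pulses give a clearly larger signal than five. If they don't, saturation is hiding the block, and you should use fewer pulses or Fluo-5F.

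The quickest test is one day with six sister coverslips, all in synaptic blockers, with three getting vehicle and three nimodipine in new or well-cleaned chambers, since the drug carries over. Scatter in vehicle means that handling or drift is still responsible. Steady vehicle responses with variable block point to delivery or real differences, so narrow the age to two or three days and analyze somata and dendrites separately. If that fails, patch a few cells and evoke exactly five spikes. A modest, consistent reduction would be a perfectly believable result.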